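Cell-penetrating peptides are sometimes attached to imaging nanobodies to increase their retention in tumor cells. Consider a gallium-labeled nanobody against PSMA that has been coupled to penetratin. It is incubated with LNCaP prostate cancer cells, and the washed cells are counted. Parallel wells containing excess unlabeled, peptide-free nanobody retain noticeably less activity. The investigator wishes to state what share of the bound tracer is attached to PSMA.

Measure binding with and without blocker on receptor-negative cells as well, preferably a knockout of the same line, under identical conditions. Then calculate:

Specific binding = (total − blocked) on positive cells − (total − blocked) on negative cells.

Dividing by total binding on positive cells gives the share. The second term is needed because even peptide-free nanobody can displace conjugate held independently of the receptor. The uncorrected drop may therefore overstate specific binding and is no guaranteed minimum. As this correction is unvalidated, check that the two blocked values agree.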